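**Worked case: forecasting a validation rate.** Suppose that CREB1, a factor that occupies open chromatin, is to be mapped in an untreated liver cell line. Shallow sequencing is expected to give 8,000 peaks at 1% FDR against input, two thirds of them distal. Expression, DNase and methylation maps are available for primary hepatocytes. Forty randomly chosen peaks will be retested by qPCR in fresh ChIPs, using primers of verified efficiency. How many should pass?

Poor amplification would ordinarily be the first concern, but the primers have been verified. The difficulty lies in using a statistical error rate to forecast an experimental one. The first concerns chance excursions above a modelled background, whereas the second includes every reason that a result might not repeat.

A forecast of 39 or 40 is therefore likely to be too high. With factors of this class, a quarter or more of significant peaks may lie in closed chromatin, chiefly at distal positions, and few of those validate. This is an empirical pattern without an established mechanism. If ten of the forty are of that kind, and a few accessible peaks also miss, roughly 25 to 30 will pass. An investigator might then distrust the entire experiment, although most of it is sound.

The confident list should contain only peaks in DNase-sensitive regions, and the related hepatocyte map can define them. Represent each peak by its most enriched 250 bp and retain those with direct overlap. Then divide the forty assays among retained peaks, dropped peaks and accessible regions without peaks. Use two independent ChIPs, divide each input-normalized value by the mean of two negative regions, and score twofold or more as bound. Most retained peaks should pass, and few from the other groups.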